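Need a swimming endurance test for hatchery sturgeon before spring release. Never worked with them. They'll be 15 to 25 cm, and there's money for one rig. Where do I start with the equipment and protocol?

I'd buy one propeller-driven recirculating swim tunnel with temperature control, a working section around 25 × 25 cm and close to 1 m long, and a calibrated range of about 5 to 120 cm/s. If you're offered a narrower one, aim for your largest fish to fill about 2% of the cross section, and under 5% as a precaution, since the usual 10% allowance may cramp fish into quitting early. Get a smooth floor, because sturgeon hold station by pressing against the bottom with their pectoral fins, and measure velocity down where they sit. An open flume is better if your real question is voluntary passage.

Fast fish for 24 hours, test near release temperature with oxygen above 80%, and allow an hour's settling at 5 to 10 cm/s. Pilot about eight fish with 10 cm/s steps every ten minutes, expecting lower speeds than for similar-sized trout.

Then choose five speeds around and above the pilot's fatigue speed, probably within 30 to 80 cm/s depending on species. Swim about ten fresh fish at each, once only, until they're pinned on the rear screen for ten seconds or reach 30 minutes. Use survival analysis with length as a covariate, counting finishers as censored. If you only need to compare batches, the stepped test alone uses fewer fish.

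Film from the side and score swimming and bottom holding separately, or a good clinger will pass for a strong swimmer. Use fine, smooth screens and rubber nets, since scutes snag easily.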